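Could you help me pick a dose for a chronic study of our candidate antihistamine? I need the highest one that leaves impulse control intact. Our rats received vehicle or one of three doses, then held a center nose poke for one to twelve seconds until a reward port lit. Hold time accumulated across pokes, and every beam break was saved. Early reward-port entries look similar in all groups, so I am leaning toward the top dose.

Before choosing, recover the responses your rats started and canceled. These are typically several times commoner than early reward-port entries and can expose an impairment those entries miss.

Count every pre-cue withdrawal followed by a quick return without a reward-port visit, filtering flicker and disengagement blind to dose. Divide by each rat's trials, excluding correction trials. Compare both this rate and the early-entry rate with vehicle, separating short and long holds at a preset boundary. Base your dose on both outcomes, watching long holds especially. So far, you know only that completed responses did not detectably differ.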